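Sequence assembly is meant to reconstruct a DNA molecule from short reads. When a clone carries two identical copies of its vector, however, the software folds them into one. Two unrelated inserts may then be reported as a single stretch of some organism's genome.

Spot counting is meant to track a fluorescent protein's arrival at damaged mitochondria. Where the protein piles into one large spot, an inhibitor can remove much of it and still leave a count of one. These cases share only a logic: what is unresolved gets recorded as single.

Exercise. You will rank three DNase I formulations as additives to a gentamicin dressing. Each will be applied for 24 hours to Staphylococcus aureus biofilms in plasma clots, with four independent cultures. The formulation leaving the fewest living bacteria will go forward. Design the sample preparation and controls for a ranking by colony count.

Solution. The ranking requires each counted object to represent the same amount in every sample. Otherwise, differences in packing pass for differences in quantity. Cells sharing a colony are concealed like the merged vectors or the protein within a spot. Because DNase I can split clusters that routine homogenization spares, it probably raises colonies per survivor, and the best formulation could rank last.

Reject none for equal or higher counts until dispersal has been examined. Test each with and without gentamicin, alongside vehicle and gentamicin alone. An enzyme-only count above vehicle suggests dispersal. Inspect all homogenates for clumps as well. Unlike a spot's brightness, a colony's appearance won't reveal its original contents, so unequal clumps need separating before plating. Wash out the drug and trial mild sonication on split samples, seeking a count plateau without damage to a dispersed control. Rank at matched particle sizes.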